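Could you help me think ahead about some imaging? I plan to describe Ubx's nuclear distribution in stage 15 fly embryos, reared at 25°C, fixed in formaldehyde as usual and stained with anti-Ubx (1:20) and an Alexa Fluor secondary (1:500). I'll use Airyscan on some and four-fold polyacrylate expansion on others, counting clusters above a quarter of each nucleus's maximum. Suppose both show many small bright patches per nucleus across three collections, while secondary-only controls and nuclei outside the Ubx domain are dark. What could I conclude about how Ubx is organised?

A nucleus 4 µm across holds roughly 30 µm³, or a few thousand Airyscan resolution volumes. Assuming tens of thousands of Ubx molecules, each volume contains about ten, so random occupancy gives fluctuations of roughly 30%, and more with incomplete labelling. That can produce grain, especially after expansion, and a quarter-maximum threshold can count it. It is much less likely to produce patches several times brighter than their surroundings at similar biological dimensions in both methods.

Fixation is shared by both methods and takes minutes, whereas transcription factors typically exchange on DNA within seconds. It could therefore favour bound molecules and alter contrast. To invent the pattern, however, it would have to gather evenly spread Ubx into many strong concentrations. Preferential capture where Ubx already dwells on chromatin is more likely.

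The reasonable conclusion is that Ubx is unevenly distributed in these fixed stage 15 nuclei, with many small regions of local enrichment that probably reflect its organisation in life. The dark controls support staining specificity. Cluster counts and sizes should be reported as dependent on threshold and resolution, particularly for the faintest spots. The images do not establish the patches' lifetimes, whether they mark active enhancers, or whether they are condensates.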